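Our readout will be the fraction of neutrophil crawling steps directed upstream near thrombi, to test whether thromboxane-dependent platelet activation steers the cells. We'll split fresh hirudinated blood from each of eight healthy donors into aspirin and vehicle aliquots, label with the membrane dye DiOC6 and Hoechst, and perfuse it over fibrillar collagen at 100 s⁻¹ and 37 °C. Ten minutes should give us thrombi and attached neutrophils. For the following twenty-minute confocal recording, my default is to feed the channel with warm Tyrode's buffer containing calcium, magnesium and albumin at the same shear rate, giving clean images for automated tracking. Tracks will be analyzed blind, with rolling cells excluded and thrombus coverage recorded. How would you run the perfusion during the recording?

I need the aspirin and vehicle channels to differ in thromboxane-dependent platelet activity while I am tracking. Aspirin washout doesn't worry me, because cyclooxygenase acetylation is irreversible. Calcium and magnesium should support integrin-mediated crawling in Tyrode's. Its lower viscosity would cut wall stress severalfold at 100 s⁻¹, which might weaken a directional cue, although I could compensate with faster flow.

What happens to the vehicle arm, though? Thromboxane A2 has a half-life of about thirty seconds, and flow clears it faster still. Its supply depends largely on newly activated platelets, and buffer stops their arrival. Deposited platelets may keep their P-selectin and release some mediators, but I expect thromboxane production to decline over twenty minutes. I would also lose contacts between passing platelets and crawling neutrophils, another plausible route for steering. Buffer could therefore make the vehicle arm resemble the aspirin arm, leaving a null result uninterpretable. Neither blinding nor recording coverage would reveal that, since a quiet thrombus can cover the same area as an active one.

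Can I track in blood instead? Red cells absorb and scatter light, but the neutrophils crawl at the wall, where confocal imaging through the collagen-coated surface avoids most of that. DiOC6 labels platelets too, so larger vehicle thrombi could hide more cell outlines and bias which tracks survive. Hoechst gets around this because platelets and red cells lack nuclei. Continued thrombus growth could distort local flow, but I expect it to be modest at this shear, and coverage is already being recorded. Hirudin should keep thrombin inhibited for the full thirty minutes.

Cleaner images aren't worth the risk of losing the signal under test. I'll keep perfusing each channel with its own aspirin or vehicle blood at 100 s⁻¹ and 37 °C throughout the recording, and track the Hoechst-labelled nuclei.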